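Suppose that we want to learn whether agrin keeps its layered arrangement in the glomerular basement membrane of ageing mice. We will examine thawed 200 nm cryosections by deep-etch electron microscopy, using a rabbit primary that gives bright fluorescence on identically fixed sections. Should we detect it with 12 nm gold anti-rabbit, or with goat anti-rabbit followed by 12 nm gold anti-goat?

The familiar worry is that fixation destroys the epitope, but the bright fluorescence disposes of that. More significant is that a bulky reagent must reach a target inside tightly packed material. Whatever a reagent cannot reach goes unrecorded, and so seems not to be there. Coarse cellulose powders can yield too little glucose after the customary hour in sulfuric acid, probably because the acid enters their dense grains slowly.

Here the reagent is the gold conjugate, and the packed material is cross-linked basement membrane. Agrin will look scarce, and a few scattered particles could be mistaken for layers that have broken down with age.

Take the second route. Gold secondaries can barely label agrin in this matrix even when fluorescence is strong, probably because they penetrate poorly. An unconjugated bridging antibody improves labelling, perhaps by giving the gold more sites within reach. It adds up to roughly 10–15 nm to the linkage, which is tolerable for layers about 135 nm apart.

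Block with 2% IgG-free BSA, avoiding goat serum, and apply the primary overnight at 4°C. Wash, then try the goat bridge for two to three hours at your fluorescent secondary's concentration. Wash again and apply gold anti-goat at about 1:15 for two hours. Titrate the bridge against no-primary and no-bridge controls before comparing ages.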